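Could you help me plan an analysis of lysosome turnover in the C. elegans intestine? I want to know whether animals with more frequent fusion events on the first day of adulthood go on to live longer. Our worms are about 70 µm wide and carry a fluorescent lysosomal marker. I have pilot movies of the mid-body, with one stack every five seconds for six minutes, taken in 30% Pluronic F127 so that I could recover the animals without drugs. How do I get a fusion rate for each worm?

First establish whether the worms held still. Adults in this gel alone travel about 120 µm in five seconds, so lysosomes can be missed or recorded twice within a stack. That can look like fusion, and aligning finished stacks will not repair it. Light compression with 40 µm spacers still leaves about 24 µm. Reaching 1–2 µm takes flattening the animal to half its diameter or slightly less, so that friction against the glass supplements the gel's resistance.

If the pilots show crawling, record again as follows.

1. Choose uniform 30 µm polystyrene beads. Compression is 1 − (bead diameter / worm diameter), giving you 0.57, within the target of 0.5–0.6. Avoid 15 µm beads, which burst adults.
2. Dissolve F127 at 30% w/v in cold water, add the beads, and store it at 4°C.
3. Pick a worm into 10 µL of buffer on a slide. Mounting singly preserves its identity.
4. Put cold suspension around the drop and on a coverslip. Finish mounting within two minutes, since it gels near 12°C.
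5. Lower the coverslip gel side down and press evenly, displacing the buffer, until it rests on one layer of beads. Let it set near 25°C.
6. Record your six-minute movie. Sessions up to ten minutes are well tolerated.
7. Lift the coverslip, dissolve the gel in buffer, and pipette the worm onto its own plate.

Results vary between labs, so first track a mid-body landmark at five-second intervals in several animals. Shifts of tens of microns suggest too wide a gap. Even a good mount leaves a few microns of internal motion, so register the stacks before counting fusions per lysosome per minute. Include unmounted controls in the survival assay to check whether mounting affects lifespan.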